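Wash the lipids out of fixed brain, watch the MRI contrast between grey and white matter nearly vanish, and any imaging scientist would assume that lipids supplied it. That probably gives them too much credit. The detergent treatment also swells the tissue, diluting what remains, and can carry off iron.

A microbiologist similarly swaps tyrosine for phenylalanine just to prevent phosphorylation. In the tail of one bacterial kinase, the swap imitates phosphorylation instead, probably because it also breaks a contact between subunits. In both cases, the tool takes away more than its user intended.

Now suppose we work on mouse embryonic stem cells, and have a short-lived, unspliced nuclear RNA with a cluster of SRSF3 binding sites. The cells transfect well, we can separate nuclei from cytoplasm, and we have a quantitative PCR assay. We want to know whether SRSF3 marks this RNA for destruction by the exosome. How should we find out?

Any test by subtraction asks us to remove just one function. But proteins support one another, so eliminating one can disable several processes, all charged to the same account. Knockdown would be our detergent, SRSF3 on the RNA our lipid, and the cell's capacity for decay our iron. We could overstate the marking, or infer it where none exists.

There is a specific reason to worry. In HeLa cells, depleting SRSF3 also depletes the exosome adaptor NEXT, so even a bound RNA may survive for lack of machinery. We must check whether mouse cells do likewise. Blot every knockdown for SRSF3, the NEXT subunits RBM7, ZCCHC8 and MTR4, the exosome subunit RRP40 and a loading control. If partners fall, report the indirect route as a live explanation. Then try a smaller subtraction: mutate the RNA's binding sites and measure decay in undepleted cells, following both nucleus and cytoplasm, because SRSF3 also assists export.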